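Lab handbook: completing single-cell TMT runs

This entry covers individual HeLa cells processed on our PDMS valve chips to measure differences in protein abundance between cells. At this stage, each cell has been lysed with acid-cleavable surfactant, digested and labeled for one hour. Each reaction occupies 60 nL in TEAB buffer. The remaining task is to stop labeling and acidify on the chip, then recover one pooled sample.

1. **Add 20 nL of 200 mM Tris, pH 8.** At the resulting 50 mM, its amine consumes excess TMT. Do not use the hydroxylamine from our tube protocol. Followed by formic acid in PDMS, it can leave dark channels and bubbles that obstruct recovery.
2. **Shake for 60 minutes.** Chambers mix slowly, so the familiar quarter hour may end before the quencher has spread.
3. **Add 80 nL of 10% formic acid and hold at 40 °C for 55 minutes.** This gives 5% acid in 160 nL and breaks down the surfactant.
4. **Inspect the chambers.** They should be as clear as before quenching. If they are not, run blanks lacking quencher and TEAB in turn. Do not assume the buffer is responsible, because Tris works with TEAB present.
5. **Pool and desalt on C18.** This removes salts before analysis.

These conditions are workable but not optimized, and no safe hydroxylamine threshold is known. Validate new chips with a photographed blank. Confirm that unlabeled peptide added after step 2 stays untagged, and extend the quench otherwise.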